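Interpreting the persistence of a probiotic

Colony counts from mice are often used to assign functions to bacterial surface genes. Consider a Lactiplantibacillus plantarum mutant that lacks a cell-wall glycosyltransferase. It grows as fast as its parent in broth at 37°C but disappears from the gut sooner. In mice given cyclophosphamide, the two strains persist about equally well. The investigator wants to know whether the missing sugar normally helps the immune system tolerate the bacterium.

Growth was checked only at 37°C. Healthy mice approach 38°C nightly, where a mutant may fail, and cyclophosphamide can cool them by about 1°C. Cooling alone could therefore rescue just the mutant.

Grow parent, mutant and complemented strains at 36, 37, 38 and 39°C, in broth and on agar, and divide mutant growth rate by parent growth rate. Record day and night core temperatures in treated and vehicle mice. If the ratio is worse at vehicle temperatures, retest with treated mice warmed to match. Evidence for thermal rescue is limited to fungal lung work, and the drug also alters gut mucosa and microbiota.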